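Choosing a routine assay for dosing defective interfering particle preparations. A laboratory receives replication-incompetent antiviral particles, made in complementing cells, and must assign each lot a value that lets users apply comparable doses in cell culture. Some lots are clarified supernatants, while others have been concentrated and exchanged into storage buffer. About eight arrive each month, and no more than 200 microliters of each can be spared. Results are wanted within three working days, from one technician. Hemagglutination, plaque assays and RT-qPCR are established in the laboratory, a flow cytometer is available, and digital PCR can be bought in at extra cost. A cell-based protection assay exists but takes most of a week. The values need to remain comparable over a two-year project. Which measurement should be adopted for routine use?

I'd adopt RT-qPCR for the DI segment, normalized to a frozen reference lot. Because the producer cells supply the missing protein, particles lacking that segment can probably still multiply, especially at very low production MOI. They would count in plaque, hemagglutination and nucleoprotein flow assays without interfering.

1. Treat about 50 microliters per lot with nuclease, then extract duplicates.
2. Assign DI copies per mL using a primer spanning the deletion junction. Average repeat runs, since results can vary by half.
3. Measure segments 5 and 8 too, assuming these are influenza particles. A falling ratio of DI copies to their mean suggests segment loss.
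4. Include the reference every run, storing two years' worth of single-use aliquots at -80 °C.

Batched fortnightly, this takes two to three days. PCR also counts inactivated particles, so run an overnight nucleoprotein flow titer alongside, on complementing cells without trypsin. Check initially that values track protection at a low challenge MOI, calibrating each formulation separately, and repeat that for lots with a low ratio or titer.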